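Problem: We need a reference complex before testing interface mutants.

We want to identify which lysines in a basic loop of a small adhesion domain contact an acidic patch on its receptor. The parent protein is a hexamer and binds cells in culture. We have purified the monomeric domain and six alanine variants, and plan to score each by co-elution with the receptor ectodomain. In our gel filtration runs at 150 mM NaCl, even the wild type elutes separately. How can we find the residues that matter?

The usual remedy is to drop to 50 mM NaCl, keeping some salt to prevent sticking to the resin, but this can still be ten times too much. Salt screens the attraction while the column dilutes and separates the partners, and your monomer lacks the hexamer's avidity. Such a complex may hold at 5 mM NaCl and mostly fall apart at 10 mM. Until the wild type binds, a negative result for a mutant tells you nothing.

1. Dialyze every protein into 20 mM HEPES, 5 mM NaCl, pH 7.2. Use it for both incubation and running. This change matters most.

2. Exclude stray ions. A 150 mM stock supplying 3% of the volume nearly doubles the NaCl. Check substitutions using ionic strength, I = ½Σcz², where c is each ion's concentration and z its charge. The HEPES adds about 7 mM, whereas 20 mM phosphate adds over 40 mM.

3. Add a twofold molar excess of wild-type domain to the receptor. Leave it on ice for five minutes and inspect for precipitate before injecting. Proteins that aggregate without salt need another assay.

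4. Look for co-elution by SDS-PAGE against runs of each protein alone. Accept that free basic domain may adsorb, and never score its missing peak as binding. Recover it with high salt and re-equilibrate fully.

5. Repeat at 10, 20, 50 and 150 mM NaCl. The suggested thresholds rest on little evidence, so establish your own, then compare the variants where the wild type reliably holds.

6. Verify binding without resin, since low salt favors nonspecific contacts. Start native mass spectrometry near 5 mM ammonium acetate and read the stoichiometry from the masses. Compare variants by microscale thermophoresis in running buffer with 0.05% Tween 20.

Weakened binding identifies candidate contact residues. Their importance on cells needs a separate test.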